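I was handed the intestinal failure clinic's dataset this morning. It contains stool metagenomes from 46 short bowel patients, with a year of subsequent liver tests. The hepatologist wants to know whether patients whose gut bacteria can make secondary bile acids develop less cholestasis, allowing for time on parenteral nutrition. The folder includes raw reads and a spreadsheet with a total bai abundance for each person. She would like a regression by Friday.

Short bowel stool can yield baiA, baiB, baiCD, baiF and baiH while containing hardly any secondary bile acids. That total might therefore track unrelated bacteria with similar enzymes, and my regression would answer the wrong question. Demanding all five wouldn't rescue it. I need to rebuild the exposure from baiE.

First I'll realign, since a Clostridium scindens database could put real carriers in my comparison group. I'll add CAG:103, UBA11811, Dorea AM58-8, Eubacterium c-25 and decoy homologs, wanting two independent fragments per gene at 80% identity over 30 residues. Dropping the identity would be quicker, but could pull in stray baiE-like genes.

Then I'll read the table gene by gene. My carriers will have baiE backed by baiG or baiI, and should show the other five too. My noncarriers will lack all three markers. I'll inspect the leftovers and assign them by baiE, since missing support doesn't rule out production, then fit the model with and without them.

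The evidence behind these markers is slim. I'll request stool bile acids on a subset before anyone interprets the coefficient.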